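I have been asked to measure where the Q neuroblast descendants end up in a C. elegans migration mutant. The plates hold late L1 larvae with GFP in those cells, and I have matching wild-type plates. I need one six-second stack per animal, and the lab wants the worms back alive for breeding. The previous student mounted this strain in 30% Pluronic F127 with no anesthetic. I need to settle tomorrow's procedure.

My first question is whether the gel will keep them still for a whole stack. It would not hold adults, which cover something like 120 µm in five seconds, or about 25 µm when lightly squeezed over 40 µm beads. Adults need substantial friction against the glass. They only settle to 1–2 µm when pressed to around half their diameter over 30 µm beads, which they tolerate for short periods.

But these are L1s, and larvae stay still in the gel alone. I will keep the existing mount and leave beads out.

1. I will dissolve F127 at 30% w/v in cold water today and store it at 4°C.
2. Tomorrow I will transfer about ten larvae into 10 µL of buffer on a slide.
3. I will spread cold solution around that drop and onto a coverslip. It gels near 12°C, so I must finish mounting within two minutes.
4. I will lower the coverslip with the gel facing down, pressing only enough to flatten the gel gently.
5. I will let the slide set at room temperature, ideally near 25°C.
6. Because this mount has not worked equally well in every lab, I will follow one bright cell in several larvae at six-second intervals. That will tell me how tightly to crop and whether I need registration.
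7. I will take the stacks, aiming to finish each slide within ten minutes.
8. I will lift the coverslip, add buffer to dissolve the gel, and pipette the worms onto a fresh plate.
9. I will compare their movement with that of siblings that were never mounted before handing them back.

Both strains will get the same handling, and I can then measure cell positions in the ordinary way.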